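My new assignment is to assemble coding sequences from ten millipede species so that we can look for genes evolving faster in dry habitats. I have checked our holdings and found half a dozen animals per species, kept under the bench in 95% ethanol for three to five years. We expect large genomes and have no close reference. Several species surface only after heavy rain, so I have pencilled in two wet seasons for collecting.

Before losing two seasons, I should find out whether our jars already contain usable RNA. Similarly preserved spiders can give transcriptomes with around nine-tenths of BUSCO genes and thousands of common orthologs, probably because dehydration slows degradation. Millipedes are an extrapolation, so I need a pilot that includes our oldest material. Keeping duplicates as vouchers, I will freeze-grind whole animals, use TRIzol scaled to body size with glycogen carrier, and sequence amplified cDNA from the best extracts. Gene recovery after assembly will tell me whether any fieldwork is necessary.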